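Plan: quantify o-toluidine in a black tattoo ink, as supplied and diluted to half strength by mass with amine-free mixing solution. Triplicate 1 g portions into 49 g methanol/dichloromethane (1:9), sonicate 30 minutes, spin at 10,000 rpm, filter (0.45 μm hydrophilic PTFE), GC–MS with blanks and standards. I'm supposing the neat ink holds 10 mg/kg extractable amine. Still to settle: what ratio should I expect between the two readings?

Each 1 g portion of neat ink contains 10 μg of extractable o-toluidine. In 50 g of extraction mixture, that gives 0.2 mg/kg, or roughly 0.25 mg/L. The half-strength ink supplies 5 μg and gives 0.1 mg/kg. Both are comfortable levels for GC–MS with selected ion monitoring. Because the dilution and the portions are weighed, any density difference between the ink and the mixing solution drops out.

Carbon black adsorbs aromatic compounds, so could halving the pigment improve recovery enough to distort the ratio? That would require a substantial share of the measured amine to remain reversibly bound during extraction. Here the ink is sonicated in a large excess of strong solvent, which favours release of a small amine like this, and the assumed 10 mg/kg already refers to the extractable fraction. There is little room for extra recovery from the diluted ink. Filtration and handling are the same for both, so proportional losses there cancel.

The standards should bracket both extract concentrations. Multiply each blank-corrected result, expressed per kg of extract, by 50, and compare the triplicate means. If each mean is good to roughly 5%, a ratio between about 1.8 and 2.2 would be ordinary scatter.

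The expected ratio is 2:1, with about 10 mg/kg for the ink as supplied and 5 mg/kg for the half-strength ink.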